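Why might a brown bacterial culture contain no detectable pigment precursor? Homogentisate, which forms pyomelanin, peaks around the first hint of colour and then nearly disappears, probably by oxidation, while darkening continues. Sampling must keep pace with the short-lived species, however leisurely the overall process seems.

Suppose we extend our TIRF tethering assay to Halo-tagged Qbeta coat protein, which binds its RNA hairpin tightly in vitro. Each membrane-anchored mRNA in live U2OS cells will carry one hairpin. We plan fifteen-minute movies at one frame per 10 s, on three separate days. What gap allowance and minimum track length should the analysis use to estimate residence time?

Both settings presume that the recording resolves the event. When something turns over between samples, later processing cannot recover it. A single visit could be as easily missed as homogentisate, while the mRNA persists like the pigment. Here there is an extra hazard, because a replacement protein can pass for the original. Generous gap filling and a length cutoff would both inflate dwell.

This is only a suspicion for Qbeta. However, tandem PP7 coat protein, despite nanomolar affinity, stays about 3.6 s on a loop in these cells, and the loop is refilled repeatedly. The cause is unknown, so measure before fixing the analysis.

1. Pilot with about 1 nM ligand and 100 ms exposures every 0.3 s.
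2. Adjust the interval to a tenth of the mean dwell or less.
3. Bridge minimally, and model the detection limit instead of discarding short visits.
4. Vary laser power and test a weaker hairpin. If signal loss is dissociation, only the hairpin should appreciably change dwell.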